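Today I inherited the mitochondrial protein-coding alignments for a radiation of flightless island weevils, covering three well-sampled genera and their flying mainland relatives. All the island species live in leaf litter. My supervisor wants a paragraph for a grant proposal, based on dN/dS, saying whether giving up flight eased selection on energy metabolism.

I am tempted to label every island branch together, but sharing leaf litter need not mean sharing selection. One genus could push RELAX's K significantly above 1, and I would wrongly dismiss relaxation in its neighbours.

So I will also give each genus its own run, always naming the mainland fliers as reference and leaving the other two genera outside both sets. After correcting the p-values, I will see which side of 1 each K occupies. Agreement earns one sentence about the radiation. Disagreement means that each genus gets its own.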